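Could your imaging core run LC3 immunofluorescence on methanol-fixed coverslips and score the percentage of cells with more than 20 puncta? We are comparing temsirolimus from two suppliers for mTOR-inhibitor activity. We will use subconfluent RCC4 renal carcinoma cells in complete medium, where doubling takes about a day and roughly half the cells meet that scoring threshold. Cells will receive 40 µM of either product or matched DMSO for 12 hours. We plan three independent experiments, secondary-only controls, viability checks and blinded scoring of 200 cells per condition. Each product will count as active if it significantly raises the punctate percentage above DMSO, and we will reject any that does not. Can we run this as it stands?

The staining and scoring are feasible, and your controls address nonspecific secondary binding, cell death and observer bias. What needs thought is whether the score tracks mTOR inhibition closely enough to accept or reject a product.

LC3 puncta show how many LC3-bearing structures are present at fixation, which reflects the balance between their formation and their clearance by lysosomes. Inhibiting mTOR promotes formation, but it can also increase lysosomal activity. Half your cells already exceed the threshold in complete medium, which suggests either brisk basal autophagy or slow clearance. There is numerical room for a rise, but after 12 hours an active drug could have increased turnover while leaving the count unchanged or even lower. Cells already above 20 puncta also add nothing to the score if they gain more. You could therefore reject a good product.

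The opposite error is possible too. Temsirolimus inhibits mTORC1 at nanomolar concentrations, so 40 µM is around a thousand times more than should be needed. At that dose, the compound or an impurity could stress cells or impair lysosomal clearance, raising puncta in cells that still pass a viability check. A preparation containing only 1% of the stated active drug would also deliver 400 nM, probably enough to look fully active. Neither replication nor blinding would resolve these ambiguities.

Adding bafilomycin for the last couple of hours would help separate formation from clearance, but it would still measure autophagy, which responds to much besides mTOR. Your purchasing question is answered more directly by phosphorylation of S6 kinase at Thr389. This mTORC1 site is very sensitive to rapalogs, and cells growing in complete medium should provide a clear starting signal.

I would not run this as it stands. Instead, treat the cells for about two hours with each product across roughly 0.1 to 100 nM, alongside matched DMSO, and immunoblot for phospho-Thr389 and total S6 kinase in your three independent experiments. Include a trusted rapamycin stock so that a failure to respond can be attributed to the product, and base acceptance on the two suppliers' inhibition curves.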